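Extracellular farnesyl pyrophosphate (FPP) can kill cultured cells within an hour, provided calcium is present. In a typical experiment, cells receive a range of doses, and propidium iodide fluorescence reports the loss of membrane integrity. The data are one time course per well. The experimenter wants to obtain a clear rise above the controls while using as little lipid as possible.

Each curve reflects the FPP that actually reaches cells. Calcium already in the buffer can precipitate FPP, probably shrinking that share. Yet calcium can arrive later and still start the killing. It follows that you should incubate washed cells with FPP in calcium-free saline for about 10 minutes, then add CaCl₂ to 2 mM and begin reading. With P815 cells, expect to need a third to a sixth as much lipid as in Tyrode's buffer. This reasoning is plausible rather than established, so test it by swapping the order within one buffer.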